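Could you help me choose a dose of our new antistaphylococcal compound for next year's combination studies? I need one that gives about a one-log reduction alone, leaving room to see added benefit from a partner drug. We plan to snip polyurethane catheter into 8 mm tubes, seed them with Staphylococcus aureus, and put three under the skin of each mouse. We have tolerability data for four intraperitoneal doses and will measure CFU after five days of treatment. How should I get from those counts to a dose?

Change the implants first. Cut each tube in half along its length before seeding, and implant the halves with the lumen side down. Whole tubes have no circulation through them and get blocked by host tissue and immune cells, so your compound may barely reach the bacteria inside. Those survivors still appear on your plates and could flatten the dose-response curve. You might choose too high a dose, or abandon a good compound.

1. Keep your 8 mm length and make the halves as uniform as possible. Leave them in serum overnight, seed with about 10⁶ cells/mL for 90 minutes at 37°C, and rinse. Plate some spares to check that loading is even.
2. Seat every open face directly on the underlying tissue, including in vehicle mice. Look for flipped or stacked pieces just before you close.
3. Establish when untreated counts stop rising, and start treatment there. Try three days initially, bearing in mind that this timing comes from mice given dexamethasone.
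4. Pilot vehicle against intraperitoneal vancomycin at 55 mg/kg twice daily for five days. The gain from opening the tubes is not well quantified and may depend on the drug. If vancomycin does nothing, test whole and opened pieces side by side before blaming tolerance.
5. Randomize mice to vehicle, your four doses, and a group sampled before treatment, which will show whether you are achieving net killing. Record orientation and plugging when you retrieve the pieces.
6. Give each mouse one value, its mean log10 CFU. For each dose, log reduction equals the vehicle group mean minus that dose group's mean.
7. Fit reduction against log dose and interpolate the dose giving one log, provided your results bracket it. Confirm that dose in a separate experiment, because responses can vary between runs.

Use the same preparation for the combinations. Your chosen dose will apply to biofilm exposed to tissue and may not work inside a closed device.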